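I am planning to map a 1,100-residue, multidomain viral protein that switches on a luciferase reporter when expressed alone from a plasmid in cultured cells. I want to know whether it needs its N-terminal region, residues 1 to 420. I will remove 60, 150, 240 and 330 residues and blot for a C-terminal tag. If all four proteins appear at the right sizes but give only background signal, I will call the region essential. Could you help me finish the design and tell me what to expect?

Add a construct that lacks all 420 residues, and test it even if the other four fail. It is the only one that asks what the remainder can do alone.

Each truncation creates a new protein as well as removing sequence. Your four could share one defect, and bands of the right size would not exclude that. In a large viral protein in cultured cells, a long deletion can retain partial function where several shorter ones abolish it. Nobody knows why, although disturbed folding in the shorter forms is one guess.

Don't expect recovery. The evidence comes from one herpesvirus construct, and its frequency is unknown. Activity can return to something like a fifth of normal, but your protein may behave differently. An extra construct or two still costs little beside a wrong conclusion.

1. Build the deletion of residues 1 to 420 with the same tag and promoter as the others. Add a second boundary slightly further in if you can.
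2. Assay two independent clones beside wild type, empty vector and one inactive shorter truncation. Run an immunoblot on the same samples.
3. Express each activity as 100 × (construct − empty vector) / (wild type − empty vector). Include any mislocalized protein, since it may still work.
4. If the new protein is absent, the test is uninformative. Move the boundary and repeat.
5. If it is present but inactive, try another endpoint, such as a target transcript, and a folding or partner-binding test.

If the remainder reproducibly beats empty vector, call the region dispensable in this assay and give the percentage. If it accumulates, appears folded and fails at both endpoints, report support for a requirement. Until you have tested it, report only which truncations abolish activity and leave the requirement open.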